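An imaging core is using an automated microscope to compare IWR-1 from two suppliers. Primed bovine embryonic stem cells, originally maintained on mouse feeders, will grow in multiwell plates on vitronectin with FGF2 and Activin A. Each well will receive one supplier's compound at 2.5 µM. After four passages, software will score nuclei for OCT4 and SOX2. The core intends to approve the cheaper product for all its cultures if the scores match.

**1. Would matching high scores show that the cheaper product works?**

No. These cells need IWR-1 on feeders, but under the plate conditions they can keep both markers for at least four passages without it. The inhibitor seems to oppose WNT from the feeders, so even an inactive product could pass.

**2. How should the plates be redesigned?**

Cross each product with a WNT challenge. Give at least two adapted lines vehicle, 2.5 µM IWR-1, 3 µM CHIR99021 or both compounds for four to five passages, then score growth and markers. Among these wells, only CHIR99021 alone should cause marker loss. Protection in the combined wells is what demonstrates an active inhibitor. Include withdrawal on feeders as a positive control for loss.

**3. Can the core now stop using IWR-1?**

It should keep it for derivation and feeder culture. Feeder-free reports are mixed, so it must inspect its own vehicle wells. If they lose markers, it should retain IWR-1 and investigate residual feeders or endogenous WNT. If they stay positive, permanent omission still requires checks of long-term stability, karyotype and differentiation.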